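Dear colleague,

An analyst in a hurry might conclude that stored samples gain arginine. On an anion-exchange column, however, unwashed glass vials add a peak at almost the same place, probably by releasing surface material, and it grows with storage. Even plain water then seems to contain arginine. A peak's address is no guarantee of who lives there, and a blank helps only if it retains the source of the intruder.

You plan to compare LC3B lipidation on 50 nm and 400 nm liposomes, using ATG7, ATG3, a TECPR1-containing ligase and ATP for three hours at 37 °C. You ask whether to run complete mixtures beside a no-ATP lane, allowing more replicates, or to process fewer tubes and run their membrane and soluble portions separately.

Your first option also identifies a substance solely by where it turns up, so any companion will inflate it. The fast band is your arginine peak, and ATG7 is your glass. With ATP, it generates soluble AMPylated LC3B that can co-migrate with LC3B-II. The less effective liposomes could look productive, blurring the difference you want. Unlike the analyst, you cannot swap out the source, because conjugation needs it. Nor can you subtract a fixed amount, since productive reactions may consume the intermediate.

Please take the second option. Spin at roughly 180,000 × g for 30 minutes before adding sample buffer, and confirm with a fluorescent lipid that both sizes sediment, spinning longer if necessary. Include a no-ATG3 tube, as your no-ATP lane removes intruder and product alike. Load equal proportions of pellet and supernatant, and report the fast pellet band as a percentage of all LC3B in the pair.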